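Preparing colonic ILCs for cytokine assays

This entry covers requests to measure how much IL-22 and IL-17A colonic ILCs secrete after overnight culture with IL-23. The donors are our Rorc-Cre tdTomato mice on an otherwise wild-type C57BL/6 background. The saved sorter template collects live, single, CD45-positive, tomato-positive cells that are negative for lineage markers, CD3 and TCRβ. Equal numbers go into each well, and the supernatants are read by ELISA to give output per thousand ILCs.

1. Add CD5 to the panel in its own channel. Reporter-positive T cells with little surface receptor pass the saved template and can make up around half the gate or more, but they retain CD5.
2. Place the cutoff using a fluorescence-minus-one control and the donor's T cells, because these show where negative and positive cells lie.
3. Collect only CD5-negative cells, since T cells would distort both the cytokine totals and the number of ILCs plated.
4. Save each donor's CD5 plot, because contamination varies and published estimates are sparse.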